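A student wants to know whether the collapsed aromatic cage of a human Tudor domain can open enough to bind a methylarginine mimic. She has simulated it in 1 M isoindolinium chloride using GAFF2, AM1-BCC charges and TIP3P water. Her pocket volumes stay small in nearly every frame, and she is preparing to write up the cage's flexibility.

Calling this cage rigid could mistake a shortage of free probes for a property of the protein.

Start with how opening is sampled. Probes reach the cage and stabilise its wider conformations. If a fraction f is tied up in clusters, the free concentration is approximately (1 − f) × 1 M. Like charges might seem to guarantee that f is negligible, but the screening length here is only about 3 Å, and isoindolinium can stack in this model. Persistent clusters and a strong ring-centre radial distribution peak at 3.5–6 Å would reveal this.

The remedy must then act at stacking distances and fade quickly. Place an uncharged dummy at each aromatic centre, with pair energy

U(r) = 0.0001[(12/r)^12 − 2(12/r)^6] kcal/mol, for r in Å.

This gives about 53 kcal/mol at 4 Å but only 0.4 at 6 Å. Because cage binding must survive, zero the dummy's Lennard-Jones terms with all other types.

These values have had little testing, so confirm that the peak vanishes, discard the mixing period, and then remeasure the volumes.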